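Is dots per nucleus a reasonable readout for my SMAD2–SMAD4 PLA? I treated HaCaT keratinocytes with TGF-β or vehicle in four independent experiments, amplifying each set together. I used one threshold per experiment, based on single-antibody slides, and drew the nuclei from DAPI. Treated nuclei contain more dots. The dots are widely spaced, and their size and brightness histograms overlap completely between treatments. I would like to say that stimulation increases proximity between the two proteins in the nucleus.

**Best answer:** Yes, go ahead with dots per nucleus. Average the counts for each treatment within each experiment, then compare the four pairs of means. Show the paired values and report the difference with a confidence interval. Describe it as a relative increase in proximity signal, since PLA detects only a fraction of the pairs present.

I would hesitate if stimulation were packing your proteins into small sites and making the dots swell. That can happen with STIM1 and Orai1 when calcium stores empty, and the count may then stay level despite a response. It does not happen in every lab, and the reason is untested. People working on clustering proteins therefore need to try count, area and intensity on their own stimulated and unstimulated controls before choosing.

Your histograms already provide the relevant check. Widely spaced dots with unchanged size and brightness mean that the extra signal appears as extra dots, which is exactly what you measured. You have no reason to change the readout.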